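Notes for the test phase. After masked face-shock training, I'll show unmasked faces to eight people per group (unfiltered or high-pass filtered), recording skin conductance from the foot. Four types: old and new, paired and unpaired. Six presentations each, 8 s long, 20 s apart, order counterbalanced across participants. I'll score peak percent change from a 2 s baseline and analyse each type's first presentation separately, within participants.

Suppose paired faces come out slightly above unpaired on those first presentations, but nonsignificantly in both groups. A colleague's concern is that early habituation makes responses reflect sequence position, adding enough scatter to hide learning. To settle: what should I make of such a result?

I start with what each step does besides its job. Foot electrodes can drift as gel hydrates the skin, but a local baseline removes most of that, and 20 seconds allows reasonable recovery. Neither worries me much.

Unmasking does more. It presents a clearly visible face as a novel event, provoking an orienting response that typically falls steeply over the first few trials. Those are exactly the trials I am analysing. Whichever face comes first may give the largest response regardless of pairing, and that difference could easily match or exceed a modest effect of masked conditioning. Counterbalancing removes the average bias, but leaves the position effect in each person's paired-minus-unpaired score. With eight people, I need a mean difference of roughly 1.2 standard deviations of those scores for 80% power.

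Averaging all six presentations would reduce scatter, but unreinforced viewing also extinguishes the learning.

So my colleague's concern holds, and I would call the result inconclusive about both learning and filtering. I would report the differences with confidence intervals and model trial position across all presentations. For a new run, I would begin with several neutral faces to absorb orienting, use a few closely interleaved paired and unpaired trials, and recruit more people.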